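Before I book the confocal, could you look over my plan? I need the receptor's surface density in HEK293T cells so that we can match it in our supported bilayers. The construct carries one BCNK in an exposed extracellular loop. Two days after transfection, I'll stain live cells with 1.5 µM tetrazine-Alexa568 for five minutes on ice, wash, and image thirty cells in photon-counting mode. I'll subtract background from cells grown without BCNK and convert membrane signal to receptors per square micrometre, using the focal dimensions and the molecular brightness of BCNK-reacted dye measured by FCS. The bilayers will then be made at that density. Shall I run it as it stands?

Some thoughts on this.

What does this measurement count? It counts dye molecules. That equals the receptor count only if nearly every surface receptor carries one. Short tetrazine stains work well for seeing where a protein is, but that job tolerates partial labelling. Yours does not.

Is the brightness calibration sound? Using reacted dye accounts for the loss of tetrazine quenching, so I am not very worried there. Could internal receptors contribute? The dye crosses membranes poorly, and ice suppresses endocytosis. What about truncated receptors or BCNK in other proteins? Truncated chains are unlikely to reach the surface as intact receptors. Stray incorporation escapes your background control, but it should be small beside a well-expressed receptor.

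Does the reaction finish, then? Concentration multiplied by time gives 0.00045 molar seconds. Reaching 95% would need a rate constant near 7,000 per molar per second. At 1,000, only about 36% would react. BCN rates vary widely with the tetrazine, and cold slows them. I cannot count on completion.

Would longer staining settle it? Only if every BCNK is still reactive. The strained alkyne spends hours to days in medium and cells, where it can react with thiols or otherwise degrade. A receptor with a damaged handle would stay dark at any dose. The signal could therefore plateau while still missing receptors. Neither FCS nor background subtraction would reveal that, and your bilayers would be too sparse.

I would not run it as it stands. I think undercounting is a substantial risk, though I cannot predict its size. First measure the labelled fraction under your exact staining conditions, against a surface count that does not depend on BCNK. A saturating, calibrated fluorescent Fab against the receptor or an extracellular tag would serve. Then divide your measured density by that fraction before making the bilayers.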